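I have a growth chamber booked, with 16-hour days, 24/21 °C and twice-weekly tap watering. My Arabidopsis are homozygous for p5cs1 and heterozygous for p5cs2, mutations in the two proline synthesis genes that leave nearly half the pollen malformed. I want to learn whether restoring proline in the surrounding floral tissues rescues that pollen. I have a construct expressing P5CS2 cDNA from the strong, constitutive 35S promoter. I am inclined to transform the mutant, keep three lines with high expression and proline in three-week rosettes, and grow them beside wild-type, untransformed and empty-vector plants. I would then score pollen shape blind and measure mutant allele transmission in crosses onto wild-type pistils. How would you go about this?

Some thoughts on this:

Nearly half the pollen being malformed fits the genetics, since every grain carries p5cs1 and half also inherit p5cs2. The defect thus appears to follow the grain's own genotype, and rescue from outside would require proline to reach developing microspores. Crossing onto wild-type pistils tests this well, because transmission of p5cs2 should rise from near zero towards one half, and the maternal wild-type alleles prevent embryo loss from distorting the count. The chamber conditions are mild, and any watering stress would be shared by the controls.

Strongly expressed transgenes can be silenced, however, and your selection happens well before the pollen is scored. Would a good rosette necessarily become a plant with proline-rich flowers? If expression faded, malformed pollen would say nothing about rescue.

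That much is a suspicion. It took experiments to find that 35S-driven P5CS can shut down around flowering, potentially in every chosen line, and that mild salt can bring floral proline back. Neither follows from your set-up, and support for the remedy is limited.

I would make the lines, then water with 100 mM NaCl twice weekly from the onset of flowering, keeping salted and unsalted sets of every genotype. Before scoring and crossing, measure proline in at least three inflorescence samples per group, requiring salted transgenics to exceed salted mutants and approach unstressed wild type. Since floral proline may not reach the grains, include a tapetum-driven line before generalising to all surrounding tissues. I am confident that rosettes alone are inadequate, and less certain how fully your lines will recover.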